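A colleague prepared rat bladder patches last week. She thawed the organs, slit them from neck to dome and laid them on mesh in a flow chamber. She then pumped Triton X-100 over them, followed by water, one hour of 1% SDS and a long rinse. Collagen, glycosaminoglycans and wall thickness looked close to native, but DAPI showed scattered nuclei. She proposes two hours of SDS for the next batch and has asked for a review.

Leftover nuclei would point to a drainage problem if detergent were being pumped into a closed bladder with only the urethra as an exit. That arrangement fills the organ, damages the wall and leaves more DNA, and the remedy is to remove the apex. Her bladders are already slit open, so they cannot fill, and their preserved thickness agrees with that. Extending SDS is the sensible next step. She should try two hours, repeat the staining and matrix assays, and keep the shortest exposure that clears the nuclei.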